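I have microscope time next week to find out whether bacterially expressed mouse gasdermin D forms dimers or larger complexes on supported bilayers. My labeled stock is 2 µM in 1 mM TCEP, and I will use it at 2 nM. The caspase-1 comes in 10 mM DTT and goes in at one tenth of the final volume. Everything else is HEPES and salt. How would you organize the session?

Start by desalting the caspase into your HEPES saline. Carryover equals stock concentration divided by dilution factor, so the enzyme brings 1 mM DTT, while the gasdermin brings just 1 µM TCEP. That much DTT can remove many of your membrane-bound spots. No harmless level is known, so exchange both stocks if practical.

This week, check whether your protein is already S-acylated, as can happen in E. coli. Block with N-ethylmaleimide, treat with or without hydroxylamine, capture freed thiols and blot, with C192A alongside.

On the day, give 2 nM cleaved protein an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, then make bilayers. Include an uncleaved tube and one with 1 mM DTT added back. Not every group sees the same reductant sensitivity, and that tube will show yours.

Count spots per area first, adjusting for any later dilution. Protein that never inserts can wash off, leaving a believable histogram from the few survivors. Afterward, fit Gaussians at whole multiples of monomer brightness and correct for nonfluorescent labels. Dimers and trimers should predominate.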